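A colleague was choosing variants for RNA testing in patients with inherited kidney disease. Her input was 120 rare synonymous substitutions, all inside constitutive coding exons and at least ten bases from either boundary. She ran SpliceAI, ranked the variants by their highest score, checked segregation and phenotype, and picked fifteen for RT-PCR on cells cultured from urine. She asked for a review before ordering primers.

A hasty review would wrongly send this back for a separate branchpoint search. That search matters when candidates lie in the intron shortly before an acceptor, where a damaged branchpoint or a new acceptor dinucleotide can disrupt splicing despite a negligible SpliceAI score. Her variants are all within constitutive exons, so they alter neither the introns' branchpoints nor the stretch between branchpoint and acceptor. General prediction combined with family evidence is a reasonable way to rank them. She should order primers in the flanking exons and test her fifteen as planned.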